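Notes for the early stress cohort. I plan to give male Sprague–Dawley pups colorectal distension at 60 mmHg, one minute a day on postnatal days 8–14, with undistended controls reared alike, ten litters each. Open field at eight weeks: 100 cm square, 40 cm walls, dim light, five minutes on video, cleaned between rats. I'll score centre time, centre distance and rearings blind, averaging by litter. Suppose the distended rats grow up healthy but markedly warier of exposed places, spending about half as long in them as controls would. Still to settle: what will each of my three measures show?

At eight weeks, the rat is about six weeks past its last distension, so acute discomfort from the procedure has long ended. It is lifted from its cage into an unfamiliar arena, finds a wall, follows it, and makes occasional trips into the open. Five minutes covers the period when novelty is strongest, so a lasting wariness should be expressed while it is being measured.

One concern is that early distension could leave the rat less mobile, reducing centre exploration for a reason other than anxiety. Mimicking a halving would require a substantial motor or sickness effect, which is unlikely in animals that grow up healthy. Slower walking alone would also lengthen each crossing, so it need not reduce centre time. Total distance and the proportion travelled in the centre, both available from the same videos, would show whether the avoidance is selective.

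Another concern is that controls might scarcely enter the centre, leaving no room for a decrease. A metre-wide arena is exposed enough to encourage wall-following, but dim light usually permits some exploration. With a central zone about half the arena's width, controls might spend very roughly 15–40 seconds there, enough for a halving to be visible in litter averages.

Centre time should therefore fall to about half the control value. Centre distance should also fall, by roughly the same proportion if crossing speed is similar, or somewhat less if wary rats hurry across. These two measures largely describe the same avoidance. Rearings will most likely be modestly lower, but may be unchanged, and there is no reason to expect them to halve: a wary rat can still rear against the walls, where much rearing occurs. Unsupported rears away from the walls are the likeliest to decline, and an unchanged total would not contradict the two centre measures.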